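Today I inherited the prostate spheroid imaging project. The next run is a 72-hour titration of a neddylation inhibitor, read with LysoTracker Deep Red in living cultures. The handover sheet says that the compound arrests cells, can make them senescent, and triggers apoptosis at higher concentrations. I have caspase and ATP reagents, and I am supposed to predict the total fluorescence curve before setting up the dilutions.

My first instinct is to draw a hump, with lysosomes expanding during senescence and the signal collapsing at death. But that considers only brightness per cell. I am summing over a spheroid, where Deep Red labels the living shell. My controls will grow for three days while arrested spheroids stay small and become only slightly brighter. I should predict a falling curve that resembles ATP.

Where will it fall? Lost growth already costs signal, so the total may have halved at doses where I would have drawn the hump. I will extend the dilutions far enough below the apoptotic range to capture the upper plateau. I expect one sigmoid, or two downward steps if arrest comes well before killing.

After treatment I will add 20 nM dye and image at a fixed time as uptake levels off, probably near eight hours. I will scale totals to vehicle, find each step's halfway dose, and compare with ATP from those wells. Agreement within about twofold would reassure me. The evidence is slim, and I would need to check again for exposures beyond four days, when senescence could develop further.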